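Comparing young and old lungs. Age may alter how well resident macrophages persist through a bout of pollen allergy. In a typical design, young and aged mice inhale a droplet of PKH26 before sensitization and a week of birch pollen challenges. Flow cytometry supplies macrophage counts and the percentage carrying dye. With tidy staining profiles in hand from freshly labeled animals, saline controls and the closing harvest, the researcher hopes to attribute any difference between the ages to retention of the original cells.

Sample labeled, pollen-exposed animals of both ages while the challenges are still running. Dendritic cells may hold dye only in this window, leaving the usual controls clean, and any that fall into a macrophage gate could mimic better retention at one age.

Take three or four mice per group about a day into challenge and again near its end, with labeled saline controls and an undyed, exposed mouse of each age. These times are informed guesses drawn from limited work with another allergen, so a single negative result is weak evidence.

Keep the panel constant, and distinguish dendritic cells by low CD68 or by CD64 and MerTK before displaying PKH26. Include monocytes and granulocytes, although their lack of dye cannot exclude transfer. Report labeled numbers and the ratio of labeled to total cells in every gate. If dendritic cells exceed control levels, repeat the age comparison with stricter gates and seek independent evidence of residency.

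Measure initial labeling for each age and macrophage compartment as well. Interstitial cells can be substantially labeled, and that value serves as their baseline.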